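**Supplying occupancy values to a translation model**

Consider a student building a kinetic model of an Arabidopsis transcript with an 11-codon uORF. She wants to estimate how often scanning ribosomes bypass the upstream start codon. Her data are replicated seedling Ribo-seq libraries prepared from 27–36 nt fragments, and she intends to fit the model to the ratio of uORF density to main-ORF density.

Her input ratio is probably low, perhaps only slightly, which would inflate the fitted bypass rate. Ribosomes with vacant A-sites leave 21–25 nt footprints even in cycloheximide, and her libraries exclude them. Such footprints can concentrate near start and stop codons, so a short uORF stands to lose the largest share. She should collect 20–38 nt, verify that the short reads are periodic, and fit the model to both long-only and combined per-codon densities. This local check matters because the pattern rests mainly on one laboratory's evidence, and findings elsewhere are mixed.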